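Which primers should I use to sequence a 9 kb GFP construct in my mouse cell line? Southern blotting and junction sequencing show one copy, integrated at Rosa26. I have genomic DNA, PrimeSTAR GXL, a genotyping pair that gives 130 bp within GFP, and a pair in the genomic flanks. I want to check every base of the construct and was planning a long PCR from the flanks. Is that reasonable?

Best answer: Yes. Amplify from the flanks, purify the band of the size expected for the insertion allele, and sequence it. Primers hide construct sequence when they must bind within it, as on a free plasmid. On such a circle, GXL can make a full-length product from a close inward-facing pair, with internal copies of both primer sites. Your construct is a single integrated copy, so the genotyping pair will give only 130 bp. Your flanking primers overwrite only genomic bases, leaving the entire construct readable.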